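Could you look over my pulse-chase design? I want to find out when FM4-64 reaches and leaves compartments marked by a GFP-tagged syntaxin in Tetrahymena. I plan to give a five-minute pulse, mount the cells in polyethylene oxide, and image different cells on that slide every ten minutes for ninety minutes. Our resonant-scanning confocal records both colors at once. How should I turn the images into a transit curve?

Run the chase in a flask, and mount a fresh aliquot for each time point. Under a coverslip, especially in polyethylene oxide, Tetrahymena increasingly develop what appear to be multivesicular phagosomes, which gather FM4-64. On a single slide, dye collecting there could look like dye leaving your compartment.

1. Follow a practice slide, watching for phagosome-sized red bodies with smaller vesicles inside. Distinguish them from normal food vacuoles and posterior endosome clumps, then settle your rejection rule and maximum slide age.
2. At every time point, hide GFP and focus through each cell. Record only those with few or none of the bodies, and count the rest. This matters even on fresh mounts.
3. Take single planes and threshold the colors separately. Divide dye intensity inside both masks by dye intensity inside the dye mask, and plot this against chase time.
4. Compare a fresh mount with an older one at the same chase time. The artifact is known only from qualitative descriptions, so this will show how much mounting affects your own curve.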